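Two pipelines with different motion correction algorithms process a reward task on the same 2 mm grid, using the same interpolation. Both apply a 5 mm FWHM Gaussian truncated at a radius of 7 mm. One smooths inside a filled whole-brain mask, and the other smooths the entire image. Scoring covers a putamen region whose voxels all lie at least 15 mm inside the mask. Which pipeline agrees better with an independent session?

Begin with a voxel's measurement, which is signal plus noise. Smoothing replaces it with y = Σwᵢxᵢ, where the weights sum to one. For independent noise of variance σ², Var(y) = σ²Σwᵢ². An ordinary mean of N values has variance σ²/N, so the kernel effectively averages N = 1/Σwᵢ² voxels.

Now let gᵢ be the normalized Gaussian weights, and let mᵢ equal one inside the mask and zero outside. The masked weights are wᵢ = gᵢmᵢ/Σgⱼmⱼ. Where a mask removes much of the neighborhood, as in thin cortex, weight concentrates on the survivors and N falls despite an unchanged FWHM setting. A fair comparison there needs an unsmoothed arm and a Gaussian matched on N.

Here the kernel ends at 7 mm, and the nearest boundary is at least 15 mm away. Every mᵢ within reach equals one, the denominator equals one, and therefore wᵢ = gᵢ. The two smoothers are identical throughout the scored region, whatever the noise correlation.

Accordingly, keep both at 5 mm, calculate each participant's agreement with the independent session, and test the paired differences as usual.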